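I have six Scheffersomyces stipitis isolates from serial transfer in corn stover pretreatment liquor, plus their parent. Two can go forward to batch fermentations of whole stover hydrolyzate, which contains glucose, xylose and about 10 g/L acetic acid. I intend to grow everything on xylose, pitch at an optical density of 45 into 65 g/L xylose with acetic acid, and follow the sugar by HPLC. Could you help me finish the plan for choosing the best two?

Add a glucose-grown inoculum of every strain, including the parent. In your hydrolyzate, cells will consume glucose first and then have to induce xylose metabolism under acid stress. Adaptation may have improved that switch, and xylose-grown cells skip it, so your best isolate could look ordinary.

Grow paired defined-medium precultures on 50 g/L glucose or xylose. Harvest at the same growth stage while sugar remains, because glucose exhaustion can relieve repression. Wash without sugar and pitch promptly into your xylose medium with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.

Calculate q = xylose consumed per liter / (elapsed time × mean biomass concentration), using one interval that starts at pitching and ends before any flask runs out. Rank against the parent separately for each inoculum sugar. If the orders differ, favor the glucose-grown one, then confirm your choices in stover hydrolyzate, checking volumetric rate and ethanol yield.

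Evidence for such reversals is limited, and the paired flasks will tell you whether your isolates show one.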